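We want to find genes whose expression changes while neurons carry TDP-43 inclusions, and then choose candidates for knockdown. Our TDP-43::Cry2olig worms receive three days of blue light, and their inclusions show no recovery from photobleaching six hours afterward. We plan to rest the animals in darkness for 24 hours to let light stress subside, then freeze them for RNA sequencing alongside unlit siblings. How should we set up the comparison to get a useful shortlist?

The standard approach would label the rested worms "inclusion-positive" and compare them with unlit siblings, but that label may be wrong by harvest. These inclusions can be immobile six hours after illumination and then disappear at around twelve, with TDP-43 eventually mostly nuclear again. A brief bleaching measurement is blind to loss over hours. Your shortlist could therefore describe recovery or lingering damage, and deeper sequencing would not fix that.

Settle the harvest time before making libraries. The half-day estimate is rough, applies to low expression and has mixed support from other groups, so test it in your line.

1. Reserve independent cohorts for microscopy at 0, 1, 6, 12, 16 and 24 hours of darkness. Reimaging the same worms with blue light could induce new clusters.
2. Follow Cry2olig-only animals in parallel, since the tag's own clusters can take hours to regain mobility after long exposure.
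3. Score a constant stretch of neurite, such as the 20 micrometers nearest the cell body. Obtain mean counts N for exposed worms and D for age-matched unexposed worms. The fraction left is R(t) = [N(t) − D(t)] / [N(0) − D(0)]. Accept a decline as reversal only where intact neurons show mainly nuclear fluorescence.
4. Harvest while R remains close to one. If you must collect before the curve is ready, begin freezing at lights-off and be done within six hours. Image siblings from every batch at harvest.
5. Handle light stress through controls. Collect lit and unlit animals of both strains at the same age, and rank genes by how much their light response in the fusion strain differs from that in Cry2olig-only worms. Unlit fusion animals are essential because the construct alone damages neurons.

If you also sequence the 24-hour samples, give them age-matched controls and label them "recovery". A gene that remains altered there need not depend on inclusions still being present.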